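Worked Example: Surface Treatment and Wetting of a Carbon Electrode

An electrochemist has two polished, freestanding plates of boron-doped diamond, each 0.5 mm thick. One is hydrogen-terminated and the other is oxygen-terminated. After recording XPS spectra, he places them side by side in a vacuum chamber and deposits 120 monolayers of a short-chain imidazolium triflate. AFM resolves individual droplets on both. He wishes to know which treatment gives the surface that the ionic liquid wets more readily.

The significant detail is that the plates are freestanding. When a carbon surface consists of a few tens of nanometers evaporated onto an oxide, an ionic liquid can push the coating aside or creep beneath it. Droplets may then rest on the oxide despite complete coverage in an earlier spectrum, and only doses that the coating survives can be interpreted. A self-supporting diamond plate has neither a weakly attached film nor an underlying support. The electrochemist can therefore compare the droplets at his chosen dose in the usual manner.

He begins by leveling each height map against the background, with the droplets excluded from the fit. He also compares the roughness of the plates, since a difference in texture can change an apparent angle independently of surface chemistry.

Next he selects isolated droplets with circular outlines from several areas of each plate. Those pinned at polishing marks are omitted, as are those small enough for the probe to broaden them appreciably. Scanning a few again at lower force shows whether imaging has altered their shapes.

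For each droplet he takes a section through the summit and measures the height H and contact diameter d. Gravity is negligible at this scale, so the droplet should form a spherical cap, for which

θ = 2 arctan(2H/d).

A circular arc fitted to the section provides a check on that assumption.

Finally, he calculates the mean angle and its spread for each plate over a matching range of droplet sizes. Repeating the treatments and deposition establishes whether any difference exceeds the variation between preparations. The treatment with the consistently smaller angle gives the better-wetted diamond surface, and he reports it with the liquid, dose, temperature, and time elapsed before imaging.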